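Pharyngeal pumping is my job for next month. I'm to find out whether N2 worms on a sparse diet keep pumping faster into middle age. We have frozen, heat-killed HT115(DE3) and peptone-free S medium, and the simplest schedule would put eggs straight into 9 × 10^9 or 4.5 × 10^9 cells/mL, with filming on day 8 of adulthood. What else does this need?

It needs a later start to the diet. Half of this heat-killed ration can leave larvae stuck as dauers, with no middle-aged adults for me to film. Live bacteria would allow a far deeper cut. That is working experience, without a dilution curve behind it, but it is reason enough never to restrict larvae until I've watched a trial set mature on that ration and batch. I'll give every egg 9 × 10^9 cells/mL, verify adulthood at around 72 hours, then wash the worms and move half to the lower density, leaving the rest fully fed.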